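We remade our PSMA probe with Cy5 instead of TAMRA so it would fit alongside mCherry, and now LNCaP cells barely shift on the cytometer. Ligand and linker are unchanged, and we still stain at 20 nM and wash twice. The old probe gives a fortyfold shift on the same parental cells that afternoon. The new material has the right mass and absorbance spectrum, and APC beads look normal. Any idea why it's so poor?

My best bet is the dye itself. There are two likely effects:

1. The dye weakens binding, so little probe binds at 20 nM and it washes off. A dye this large acts as part of the ligand, so replacing a rhodamine like TAMRA with a cyanine can cost substantial affinity even with the same linker. That depends on the target, so titrate 2 to 500 nM, washed and unwashed, with 10 µM 2-PMPA controls. Blockable signal that needs more probe or disappears on washing points here, and staining higher or reading unwashed may suffice.

2. The probe sticks to plastic or aggregates, leaving much less than 20 nM available, especially if it's nonsulfonated Cy5, which is hydrophobic and positively charged. Compare fluorescence before and after tube transfers in staining buffer. If it drops, dilute from DMSO straight into buffer with 0.1% BSA in low-binding tubes.

If neither helps, compete it against your TAMRA probe. Potent competition means you should check its emission. Otherwise, remake it with Alexa Fluor 488, a sulfonated rhodamine that also fits alongside mCherry. If you need far-red, sulfo-Cy5 or Alexa Fluor 647 should reduce sticking, but both are still cyanines and may not restore binding. Check the affinity of whichever you make.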